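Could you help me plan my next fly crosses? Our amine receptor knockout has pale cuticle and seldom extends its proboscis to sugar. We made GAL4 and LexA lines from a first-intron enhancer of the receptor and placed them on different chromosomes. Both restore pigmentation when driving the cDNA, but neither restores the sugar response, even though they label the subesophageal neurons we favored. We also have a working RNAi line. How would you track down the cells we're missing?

Your favored neurons may still be the right ones. The intronic fragment could itself inhibit proboscis extension, hiding rescue in both systems even as pigmentation recovers. How commonly this happens is unknown, but checking is cheap.

Begin with each driver in a receptor-normal background, with no cDNA or RNAi and at the copy number you used before. Test sugar responses and pigmentation beside matched noncarriers and your rescued knockouts. Poor extension with both drivers alone implicates the fragment, especially if another enhancer in the same vector and site is harmless. Your failed rescues would then leave the site of action open.

Meanwhile, order a sparse subesophageal driver from an unrelated locus. Confirm that it labels your candidates and leaves extension intact. Cross it to your present cDNA and RNAi lines, excluding both intronic constructs, even as intersection partners. Complete rescue and loss of the response on knockdown would support its cells, so check which express the receptor.

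Should your original drivers test normal, widen the cell search and review timing, dose, isoform, and background.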